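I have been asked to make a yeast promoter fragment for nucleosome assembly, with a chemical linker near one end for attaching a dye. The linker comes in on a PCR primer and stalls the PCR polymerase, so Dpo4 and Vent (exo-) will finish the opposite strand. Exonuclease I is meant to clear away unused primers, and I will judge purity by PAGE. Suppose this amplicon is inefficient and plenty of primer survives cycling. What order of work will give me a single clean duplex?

The surviving primer decides my route. Adding Exonuclease I straight to a Dpo4 and Vent (exo-) reaction that still holds primers and dNTPs can yield primer dimers. That knowledge comes from practical preparations, without a controlled comparison, but it is enough to plan around. I cannot count on the nuclease winning a race against thermophilic enzymes at 37 °C, and it only digests single strands, so any duplex dimer will stay. Probably Dpo4 remains active and extends short primer matches that become more stable on cooling. I do not need to settle that, because a column takes out both polymerases and the dNTPs.

I will start by running some of the PCR on PAGE to see the residual primers. Then I will column-purify it and carry out bypass for 1 h at 55 °C.

As soon as that hour ends, I will run a second silica column. This is the step I must protect, even though it probably costs some DNA. The eluate goes into an exonuclease-compatible buffer containing magnesium.

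Next I will add 0.5 µl of heat-labile Exonuclease I per 100 µl and incubate for 4 min at 37 °C. The tube waits on ice while the block reaches 80 °C, then gets 1 min at that temperature. I will column-purify once more, elute in 50 µl of 10 mM Tris-HCl, pH 8.0, and inspect the fragment by native and denaturing PAGE.

Could I save a column by adding more nuclease? That is untested, so I will not rely on it. Direct addition belongs to PCRs with no detectable primer left, and mine does not qualify. I am setting out three columns for this fragment, with the second ready beside the block before bypass finishes.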